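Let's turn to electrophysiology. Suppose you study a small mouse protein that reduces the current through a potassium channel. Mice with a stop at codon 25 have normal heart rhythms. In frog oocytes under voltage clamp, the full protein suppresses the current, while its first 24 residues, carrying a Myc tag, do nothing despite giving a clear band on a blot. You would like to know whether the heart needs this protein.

That Myc tag adds ten residues to a peptide of twenty-four. You have recorded from a molecule about forty percent longer than the one the mouse would make. The addition could block binding or send it to the wrong place, while the bare peptide works perfectly well. Your band tells you only that the fusion accumulates. The evidence for this trap is narrow, and I can't tell you how common it is, but you can test for it.

Express the channel in four groups of oocytes from one batch. Add wild-type RNA to the first and the exact mutant RNA, untagged, to the second. Give the third a nearly identical RNA with a stop at codon 2 and any downstream in-frame starts removed. That is your null. The fourth gets only the channel.

Normalize the currents to that fourth group and calculate (null − mutant)/(null − wild type). Near zero, suppression is lost. Near one or higher, it survives, and your healthy mice may still have a working regulator. You would then need mice that make no peptide to answer your question.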